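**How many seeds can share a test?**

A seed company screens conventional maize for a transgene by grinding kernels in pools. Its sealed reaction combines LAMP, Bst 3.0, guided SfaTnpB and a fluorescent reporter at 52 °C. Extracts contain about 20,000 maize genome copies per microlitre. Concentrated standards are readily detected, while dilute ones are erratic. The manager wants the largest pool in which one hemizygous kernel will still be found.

Pool size depends on the detection limit, and a limit measured at 52 °C may understate what this chemistry can do. An activated nuclease turns over many reporter molecules, so it needs less amplicon than electrophoresis can reveal. Conditions that favour the nuclease can therefore improve sensitivity even as DNA yield falls. A conventional 50–65 °C search can miss them entirely, and SfaTnpB's activity in isolation at 55 °C marks only the upper boundary.

First, survey the complete reaction at two-degree intervals between 42 and 54 °C, using about 1,000 target copies and paired template-free controls. Compare reporter fluorescence above control, and retain bright conditions whether or not they produce a ladder.

Second, test for interference. Supply the nuclease with a set quantity of heat-inactivated amplicon, alone and with primers, polymerase or both. If cleavage drops, begin with one third of the primers and about 30% less polymerase and other LAMP reagents, leaving nuclease, guide and reporter unchanged.

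Third, run serial dilutions in the revised mix at the cooler temperatures. Adopt the setting that dependably detects the smallest input in a fixed time without positive controls. Resolve ties by brightness, and search further if the winner lies at a boundary. About 48 °C for 40 minutes is likely, but this rests on few targets, and performance below 46 °C is unestablished.

Fourth, compare with qPCR on kernel extracts and related non-target lines, since lower temperatures may encourage mispriming. Establish L, the concentration in maize extract detected in at least 95% of replicates.

Finally, calculate the pool size. With G haploid genome copies per microlitre, one hemizygous kernel among N contributes roughly G/(2N) targets per microlitre, so

N ≤ G/(2L).

If L were 100, the maximum would be 100 kernels, whereas an L of 1,000 would allow only ten. Leave a margin for variation in kernel size and tissue composition, and verify with deliberately spiked pools.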